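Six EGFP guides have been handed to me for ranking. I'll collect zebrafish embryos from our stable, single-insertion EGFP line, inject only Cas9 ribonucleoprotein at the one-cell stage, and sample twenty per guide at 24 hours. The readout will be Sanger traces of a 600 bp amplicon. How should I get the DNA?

I'll be averaging over every copy of a foreign sequence, and averages understate a change if some members are shielded from it. That is the trouble with injected target plasmids. Copies stranded in the cytoplasm probably go unedited and mask the indels, which is why those assays use isolated nuclei; even then, they need about double the genomic dose.

But dilution of that kind needs target DNA outside the nucleus. My embryos inherit EGFP on a chromosome, and I'm injecting no DNA, so that pool doesn't exist. This is an ordinary genomic target. I'll lyse whole embryos, use our normal genomic dose for all six guides, and compare their indel frequencies.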